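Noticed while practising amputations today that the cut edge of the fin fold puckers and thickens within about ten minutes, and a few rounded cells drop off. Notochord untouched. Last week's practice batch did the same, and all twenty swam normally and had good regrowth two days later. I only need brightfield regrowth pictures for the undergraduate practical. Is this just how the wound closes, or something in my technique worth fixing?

That's just how the wound closes, and nothing needs fixing. An actomyosin cable contracts along the cut within minutes, puckering and thickening the edge, while damaged cells round up and are pushed out. Twenty out of twenty swimming and regrowing says your technique is sound.

For good practical pictures:

- Keep making one clean cut with a fresh blade, at the same distance beyond the notochord.
- Take the starting picture at a fixed time, say 30 minutes, so contraction is comparable between fish.
- Keep larvae in individual wells at 28 °C and photograph again at two and three days, alongside uncut siblings.
- Lay them flat in tricaine, keep the magnification constant, and close the condenser diaphragm slightly to bring out the transparent edge.

Mention the puckering in the handout so the students don't think they've botched the cut.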